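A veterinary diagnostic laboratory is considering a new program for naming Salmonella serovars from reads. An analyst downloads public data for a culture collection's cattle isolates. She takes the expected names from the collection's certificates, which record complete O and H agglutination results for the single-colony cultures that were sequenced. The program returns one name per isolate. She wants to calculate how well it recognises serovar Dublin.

The right calculation follows from where each name originates. A mismatch can arise in the program being tested or in the expected answer. When that answer is a database's precomputed prediction, it depends on another software run, and even the same software run locally may disagree. A related serovar can then sit under the wrong name and make correct calls look like failures. Such conflicts call for local retyping, antigen-gene trees and genome clustering.

In this panel, the expected names come from agglutination of the very cultures that were sequenced. No stored prediction lies between the bacterium and its label, so the ordinary comparison applies.

Let D be the number of certified Dublin isolates, and let d be the number of those that the program calls Dublin. Sensitivity is d/D. Let N be the number certified as other serovars, and let n be the number of those that it calls something other than Dublin. Specificity is n/N. The analyst should report both against conventional serotyping, with counts and binomial confidence intervals.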